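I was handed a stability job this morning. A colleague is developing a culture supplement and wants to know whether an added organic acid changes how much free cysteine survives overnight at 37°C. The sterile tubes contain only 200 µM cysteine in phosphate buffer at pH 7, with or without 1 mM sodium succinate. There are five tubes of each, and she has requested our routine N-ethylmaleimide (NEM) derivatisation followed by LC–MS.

Before I start, I should ask whether capping could release cysteine from a hidden pool. That happens when pyruvate or a similar carbonyl binds cysteine reversibly. NEM consumes the free thiol, the complex comes apart, and the adduct reports both pools. In cells exposed to pyruvate, I would leave NEM out and follow cysteine's stable triose phosphate conjugates instead.

These tubes hold only cysteine, phosphate and succinate. Succinate has no ketone or aldehyde group, and there are no cells to convert it into something that does. No thiazolidine can form, so Cys–NEM will give the answer she wants.

I will dilute an aliquot from each tube into ten volumes of 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate at pH 7, which leaves NEM in ample excess. I will add equal amounts of labelled Cys–NEM and monitor the unlabelled adduct at m/z 247.0747 in positive mode. Then I will divide the area ratios by those of freshly prepared solutions and compare the fractions remaining.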